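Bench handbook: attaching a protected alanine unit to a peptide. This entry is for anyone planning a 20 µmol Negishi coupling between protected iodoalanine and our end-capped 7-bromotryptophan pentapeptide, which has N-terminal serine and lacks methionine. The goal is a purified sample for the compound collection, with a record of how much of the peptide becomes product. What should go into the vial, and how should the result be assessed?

1. Dissolve the peptide in neat anhydrous DMSO. This choice matters most. In the usual DMF, such peptides dissolve poorly and often give little product, while DMSO dissolves them and supports coupling.
2. Bubble argon through the solution for 30 minutes to remove oxygen.
3. Redry acid-washed zinc under vacuum for 30 minutes, because water destroys organozinc reagents.
4. Hold zinc (88 µmol), Pd(amphos)2Cl2 (2 µmol) and solid iodoalanine (40 µmol) under argon for 10 minutes. This iodide can leave contamination. Using two equivalents instead of four, with careful purification, largely removes it at slightly lower conversion.
5. Add DMSO, then the peptide. Purge for 5 minutes, seal, and stir vigorously at 40 °C for 24–48 hours to keep the zinc suspended.
6. Cool and centrifuge. Record product, bromide and debrominated peptide separately, since even fully dissolved peptide undergoes debromination and conversion overstates success.
7. Purify by reversed-phase HPLC and take an NMR spectrum, because LC-MS can miss the contamination. Deposit the clean product in the collection.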